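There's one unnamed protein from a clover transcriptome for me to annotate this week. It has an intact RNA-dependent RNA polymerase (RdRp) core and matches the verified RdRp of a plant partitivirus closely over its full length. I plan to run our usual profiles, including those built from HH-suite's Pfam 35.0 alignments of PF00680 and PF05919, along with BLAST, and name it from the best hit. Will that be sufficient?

Those two profiles make me pause for a moment. When they are run across big sets of uncharacterized proteins at a HMMER domain score of 25, most of the returns look more like reverse transcriptases (RTs) than RdRps. If a permissive profile match were my only evidence, I'd have to score this protein against both kinds of polymerase before naming it.

I have much more than that, though. The RdRp core is intact, and the protein is closely similar from one end to the other to a polymerase already verified as viral. An RT wouldn't show that combination. The identification doesn't rest on the name of a Pfam family, so building trees and separate profiles would settle nothing that is still in doubt.

The usual procedure is sufficient. I'll run the searches, record the accession, identity and coverage of the best hit, and note the intact core as supporting evidence. Then I'll annotate the protein as a partitivirus-like RdRp.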